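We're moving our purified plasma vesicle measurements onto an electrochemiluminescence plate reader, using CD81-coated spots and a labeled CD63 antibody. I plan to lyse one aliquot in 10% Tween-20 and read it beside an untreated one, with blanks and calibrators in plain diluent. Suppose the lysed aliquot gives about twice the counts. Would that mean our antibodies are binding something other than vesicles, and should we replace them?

That result wouldn't justify replacing them. Your spots light up for any captured material with accessible CD63, so disruption doesn't have to lower the counts. Tween-20 can raise true vesicle signal, for reasons that remain uncertain. This is known from one plasma standard on a digital bead platform, which makes it a possibility to check on your reader.

First, remake the blanks and calibrators with the same Tween-20 content as the samples they serve. Plain diluent can't reveal what detergent does to your background.

Then run replicate wells at equal input from a single preparation, covering no treatment, 1%, 5% and 15% Tween-20, and 5 and 20 minutes of sonication with cooling. Lengthy sonication can cut the signal to roughly blank level. If it does, confirm in separate assays that CD81 and CD63 both survived. If either is lost, or nothing lowers the counts, begin by adjusting the sonication or testing a stronger detergent.

If the Tween wells remain high after proper blank subtraction, drop that control, and keep your antibodies until you can judge them against one that passes.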